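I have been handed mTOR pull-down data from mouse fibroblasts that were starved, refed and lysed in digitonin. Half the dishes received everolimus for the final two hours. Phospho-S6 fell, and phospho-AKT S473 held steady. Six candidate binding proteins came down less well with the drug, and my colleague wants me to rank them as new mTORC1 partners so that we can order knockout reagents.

That ranking assumes only mTORC1 was disturbed. But two hours of everolimus can lower Rictor recovery along with Raptor while sparing phospho-AKT. Phosphorylation reflects signaling, whereas pull-downs reflect what survives extraction, so these candidates could belong to either complex.

I will first calculate Raptor/mTOR and Rictor/mTOR, dividing each drug value by its vehicle value across at least four matched replicates. If both fall, drug sensitivity cannot assign the candidates. Before we order anything, I will look for each candidate in separate Raptor and Rictor pull-downs from untreated cells.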